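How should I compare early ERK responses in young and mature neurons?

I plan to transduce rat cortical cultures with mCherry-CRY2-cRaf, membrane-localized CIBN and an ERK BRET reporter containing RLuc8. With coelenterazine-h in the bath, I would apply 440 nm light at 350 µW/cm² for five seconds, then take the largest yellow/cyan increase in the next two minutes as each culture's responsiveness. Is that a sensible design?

Your peak could credit ERK with a change produced directly by the lamp. You would be delivering 1.75 mJ/cm² at 440 nm. In HeLa cells, such an exposure suppresses this type of reporter's cyan output and lifts yellow/cyan even when CRY2 is absent. The emission recovers over two minutes or less, so the disturbance occupies your scoring window. If neurons behave similarly, you could report a fast response in a culture that has none.

Swapping the sensing domains or fluorescent proteins won't remove the dimming, since it originates in the luciferase reaction. Coelenterazine-h might absorb the blue light and change RLuc8 for a short time.

I would set it up this way:

1. Stimulate through a 490 nm bandpass that rejects 440 nm. This is the change that matters most. Although off CRY2's peak, the light still activates it, and in HeLa cells both cyan and the ratio tolerate a full five seconds at 180 µW/cm².
2. Begin with one flash of 100 ms at 55 µW/cm², measured at the sample. That is a practical dose for bringing CRY2 fusions to CIBN and activating ERK.
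3. Image mCherry in sister cultures to see that the flash moves CRY2 to the membrane. This gives you evidence of recruitment independent of the reporter.
4. Prepare neurons of both ages with the reporter and no CRY2. Add coelenterazine-h, collect a baseline, deliver the identical flash and continue for three minutes. Plot cyan, yellow and the ratio.
5. If the control ratio moves at either age, turn down the dose and repeat steps 3 and 4.

Make your age comparison with one common 490 nm pulse that recruits CRY2 at both ages and leaves both reporter-only ratios steady.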